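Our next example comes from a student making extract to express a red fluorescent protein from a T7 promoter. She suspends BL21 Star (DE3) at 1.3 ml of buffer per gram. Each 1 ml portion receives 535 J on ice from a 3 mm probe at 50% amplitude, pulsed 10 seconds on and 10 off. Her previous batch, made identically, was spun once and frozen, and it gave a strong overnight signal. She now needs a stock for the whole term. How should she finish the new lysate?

A signal like hers arises because sonication releases ribosomes, enzymes and other components that keep working outside the cell. Supply a template and substrates, and they make protein. The brightness therefore reflects both how well the cells were opened and how active their contents remained.

That second factor can cause trouble. With her equipment, a dose near 1,070 joules per milliliter leaves the extract less active. An hour at 37°C, known as run-off, followed by another spin, then wins back some activity. Someone who omitted that hour simply because the strain was BL21 Star would be giving up yield.

So we do the division. She delivered 535 joules to one milliliter, which makes 535 joules per milliliter, and the optimum is about 540. Does that reference apply to her? Yes, it belongs to the same volume, cell density, probe, amplitude and pulse pattern. Her cells were not over-sonicated, and the customary procedure is right.

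She should add DTT to a final concentration of 3 mM and centrifuge at 12,000 × g for ten minutes at 4°C. She then lifts off the supernatant without disturbing the pellet, divides it into aliquots and flash-freezes them straight away. As her ordinary batch check, she thaws one aliquot, sets up three reactions at 30°C for twenty hours and measures the soluble red protein. She uses her own protein for this because different proteins can favor different extracts.

Would the warm hour be worth adding for insurance? She has no reason to expect a gain, since properly sonicated BL21 Star extract frozen directly is usually the best performer. She writes the joules and the volume in her notebook, puts the box in the freezer and gets on with her term's work.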